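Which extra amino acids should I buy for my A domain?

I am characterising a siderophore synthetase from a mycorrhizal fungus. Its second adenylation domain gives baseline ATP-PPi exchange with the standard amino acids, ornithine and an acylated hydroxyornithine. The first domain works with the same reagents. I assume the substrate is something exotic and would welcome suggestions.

You may already own it. Exchange detects the reverse reaction, which an active domain may barely perform. This is thinly documented, but you can test your existing panel by hydroxylamine trapping, where forward activation suffices.

Mix 10 µM domain with 5 mM substrate, 150 mM hydroxylamine, 10 mM ATP, 15 mM MgCl₂ and 75 mM Tris (300 µL, all pH 8). Leave it for 16 hours at 30 °C. Develop with 300 µL of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid, centrifuge, and read A540. Subtract each substrate's enzyme-free blank and take the best hit clearly above a control without amino acid. Your acylated hydroxyornithine binds iron unaided, so test that by mass spectrometry.

Then load a construct containing the partner phosphopantetheinylated thiolation domain, looking for an intact mass gain of substrate mass minus 18.01 Da. Supply magnesium and only about two equivalents of substrate and ATP, as repeated attachment can mask that peak.

If trapping finds nothing either, consider new substrates, folding and boundaries.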